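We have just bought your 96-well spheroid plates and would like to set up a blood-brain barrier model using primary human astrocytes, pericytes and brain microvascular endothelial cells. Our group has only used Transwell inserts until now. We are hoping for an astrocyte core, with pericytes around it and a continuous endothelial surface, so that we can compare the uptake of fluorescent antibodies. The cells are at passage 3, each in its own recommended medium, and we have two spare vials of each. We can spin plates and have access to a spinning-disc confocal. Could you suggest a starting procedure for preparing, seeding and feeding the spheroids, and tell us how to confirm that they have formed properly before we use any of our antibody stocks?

Start by seeding all three types together at 1:1:1, as they usually sort into that arrangement themselves. This assumes the plates are round-bottomed and ultra-low attachment.

1. Grow each type in its own medium to about 80% confluence. Use early passages, particularly for the endothelium.
2. Dissociate gently and confirm viability above 90%.
3. Seed 500 cells of each type per well in 100 µl endothelial medium, omitting VEGF because it increases permeability. Fill the outer wells with PBS.
4. Spin at 150 g for two minutes and leave undisturbed for 48 hours.
5. Change half the medium every two days, pipetting against the wall. Expect compact spheroids roughly 200 to 300 µm across, usable around days 3 to 5.
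6. Fix several and stain for CD31, claudin-5 or ZO-1, NG2 and GFAP. Look for continuous surface junctions, and check the core in cryosections or cleared samples, since confocal signal fades with depth.
7. Incubate live spheroids with fluorescent 70 kDa dextran for about four hours, wash and image at a fixed depth. They should admit much less than spheroids lacking endothelium.

If coverage is patchy, double the endothelial cells, or add them to astrocyte and pericyte cores formed 48 hours earlier. Once dextran is excluded, start your antibody comparison with 8 to 10 spheroids per condition and a matched, labelled isotype control.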